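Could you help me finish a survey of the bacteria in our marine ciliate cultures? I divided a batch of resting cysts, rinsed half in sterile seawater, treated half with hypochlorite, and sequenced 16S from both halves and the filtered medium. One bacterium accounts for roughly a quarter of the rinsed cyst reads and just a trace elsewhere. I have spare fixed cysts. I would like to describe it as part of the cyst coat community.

Image those spare cysts before assigning it to the coat. An internal bacterium could also fade after hypochlorite, through damage to its DNA or removal of a numerous external stage. That warning rests on limited evidence from algae, so check it in your ciliate.

Hybridize untreated, fixed cysts with a fluorescent probe specific to the bacterium, alongside an antisense control. Examine many cysts in orthogonal confocal views to separate coat signal from cytoplasmic signal. Until then, report both read percentages and describe a close association whose location remains unresolved.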